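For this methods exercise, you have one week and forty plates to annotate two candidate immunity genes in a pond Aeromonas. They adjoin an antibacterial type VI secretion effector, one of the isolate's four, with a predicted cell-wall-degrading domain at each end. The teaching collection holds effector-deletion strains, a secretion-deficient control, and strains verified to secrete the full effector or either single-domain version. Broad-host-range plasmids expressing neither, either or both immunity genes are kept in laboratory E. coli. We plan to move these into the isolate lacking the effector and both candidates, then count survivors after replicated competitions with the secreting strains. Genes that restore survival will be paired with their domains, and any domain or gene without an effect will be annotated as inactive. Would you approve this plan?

I can see rescue only if the plasmids get into the recipient and that recipient would otherwise die. Could the other three effectors swamp the comparison? The recipient should retain its immunity to them, so I can drop that worry. It does rule out simply using the E. coli stocks as prey for attackers carrying those effectors.

That makes me look again at the transfer. The usual way to move a broad-host-range plasmid out of E. coli is mating, which assumes that the donor survives hours pressed against the recipient. This recipient has lost just one effector and presumably still fires the other three, to which E. coli has no matching immunity. The mating plate would also be a killing assay. Some transconjugants might emerge, but a failure could consume much of my week. The secretion-deficient control is no substitute, since it presumably retains both candidates. Purified plasmid avoids the encounter altogether, although electroporation efficiency varies among wild isolates.

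Next, will the recipient die? With a simple toxin and immunity pair, deleting immunity exposes the cell. Here, a domain could cut the wall without killing, or the isolate could resist it through wall chemistry or immunity encoded elsewhere. Verified secretion settles none of this. If a domain causes no killing, even a perfect immunity protein has nothing to rescue, and I would wrongly call both inactive. I can find that out with the plasmid-free recipient while the transformants grow.

Do I have enough plates? Four attackers against four recipients in triplicate make forty-eight competitions, but separate spots and spotted dilutions should fit on about twenty-six plates, leaving fourteen for the preliminary work.

I would therefore approve an amended plan. On the first day, I would electroporate the purified plasmids and test the plasmid-free recipient against each secreting strain and the secretion-deficient control. I would then run rescue only with attackers that kill. I am fairly confident in pairings obtained that way, but a domain that does not kill, or a gene left without a partner, gets recorded as unresolved.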